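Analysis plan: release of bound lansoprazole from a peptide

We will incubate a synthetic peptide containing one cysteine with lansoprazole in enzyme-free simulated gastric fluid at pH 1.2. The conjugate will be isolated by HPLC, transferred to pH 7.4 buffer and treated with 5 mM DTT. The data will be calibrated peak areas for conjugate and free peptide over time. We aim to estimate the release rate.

The linkage behind such peaks depends on the drug's pH history. Unactivated drug reacting at neutral pH can give adducts that withstand DTT. Here the conjugate forms at pH 1.2 and reaches neutral buffer only after free drug is removed, so we will analyze it as an ordinary disulfide.

With DTT in excess, we will fit conjugate concentration to C(t) = C₀exp(−kt) and report k and the half-life, ln(2)/k. Appearance of free peptide will provide the mass balance, and a DTT-free sample will measure background loss.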